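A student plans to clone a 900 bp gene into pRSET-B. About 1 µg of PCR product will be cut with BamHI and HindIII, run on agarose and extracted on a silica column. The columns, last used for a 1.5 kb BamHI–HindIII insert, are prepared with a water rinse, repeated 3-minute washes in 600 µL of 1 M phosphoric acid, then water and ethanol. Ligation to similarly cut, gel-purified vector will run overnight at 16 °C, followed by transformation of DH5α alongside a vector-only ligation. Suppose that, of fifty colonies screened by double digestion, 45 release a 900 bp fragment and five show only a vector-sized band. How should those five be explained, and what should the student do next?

Silica binds DNA in chaotropic salt and releases it in low salt, while strong acid washes damage and help strip residual DNA. Any intact insert surviving from the previous use would have compatible ends, but it would be competing with a large excess of fresh insert, and its clones would release a 1.5 kb fragment. None of the fifty does, so column carryover does not explain these five.

They are most likely empty vector, at an ordinary background of 10%. BamHI and HindIII sit close together in the pRSET-B polylinker, so singly cut plasmid runs with doubly cut plasmid, survives gel purification and readily recircularises. A trace of uncut vector can also contribute. Either gives just a band of about 2.9 kb on screening. The vector-only plate should show a similar background, roughly a tenth as many colonies for equal amounts plated.

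The student should discard the five, sequence two or three of the 45 positives across the whole insert and both junctions, and keep one with the correct sequence and reading frame.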